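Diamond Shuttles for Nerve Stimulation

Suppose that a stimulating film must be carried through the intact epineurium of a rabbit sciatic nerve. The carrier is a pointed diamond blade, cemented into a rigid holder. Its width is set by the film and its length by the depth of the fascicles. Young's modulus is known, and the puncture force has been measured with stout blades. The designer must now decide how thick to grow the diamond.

Size the blade as though its tip were free. A rounded nerve can deflect the point or roll beneath it, so the customary pinned-tip calculation (K = 0.7) can overstate the buckling load eightfold. With K = 2, the minimum thickness is t = [12F(2L)²/(π²Ew)]^(1/3), for puncture force F, unsupported length L, modulus E and width w. This doubles the pinned answer. Update F for that thickness, recalculate, and only then add a safety margin. Because this guidance is extrapolated from excised ganglia, confirm it by filming insertions into fresh nerve.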